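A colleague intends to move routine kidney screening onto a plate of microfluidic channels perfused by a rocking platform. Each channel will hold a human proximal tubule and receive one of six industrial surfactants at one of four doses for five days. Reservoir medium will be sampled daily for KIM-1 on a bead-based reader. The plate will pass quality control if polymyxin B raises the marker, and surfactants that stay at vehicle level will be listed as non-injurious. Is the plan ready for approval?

KIM-1 release and tubule cell death do not always go together. In Nortis chips with primary human cells, C14 benzalkonium chloride can kill cells without a clear marker rise, even though polymyxin B produces one. That does not establish the same behavior for these surfactants on a rocking plate, but it is reason to check. The proposed quality control shows only that the system responds to polymyxin B.

The main revision is to count cells in the very channels that supply the KIM-1 samples.

1. Keep daily sampling, and run every dose with vehicle and 1 μM polymyxin B. Use independently dosed tubules as replicates.

2. On day five, stain every lumen with 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 in PBS with calcium and magnesium. Pumped chips receive this at 5 μL/min for 20 minutes, followed by 10 minutes at 37 °C. Adapt delivery to the rocker and confirm that dye reaches the whole channel.

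3. Image at least three random regions in each tubule. Calculate percent viability as 100 × (nuclei − dead cells) / nuclei. Also compare total nuclei with vehicle, because detached cells are missing from that percentage.

4. Use LC–MS/MS to measure each surfactant and its metabolites in the dosing medium and the medium recovered. Include cell-free channels to estimate losses to the plate.

5. Where cells are dead or missing without a marker rise, score injury from the counts. Add a known amount of KIM-1 to that medium to see whether the bead assay recovers it.

A flat marker does not itself imply hidden toxicity, and some surfactants may pass every check. Approve the plan with these additions, and reserve "no detectable injury" for doses where both readouts are negative and exposure has been confirmed.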